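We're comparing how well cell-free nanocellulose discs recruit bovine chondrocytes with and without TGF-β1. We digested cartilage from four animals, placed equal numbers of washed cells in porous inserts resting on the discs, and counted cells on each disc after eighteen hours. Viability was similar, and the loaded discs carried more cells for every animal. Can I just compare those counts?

Hastily dismissing this difference as tissue breakdown would be a mistake. That concern arises in explants cultured for weeks, where an eroding articular surface appears to release cells and inflate counts. Even there, labs disagree, so check it yourself if you move to explants.

Your cells were already isolated and supplied equally, leaving no cartilage surface to erode. Go ahead and compare counts. Average replicate discs for each animal and condition, then report the mean paired difference with its confidence interval. Higher counts support better recruitment to the loaded discs in this assay.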